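A target seems insensitive when the agent sent to it cannot get in. A greasy inhibitor, for instance, must travel through a membrane to reach its transporter protein. In some artificial membranes it looks far weaker than in natural mixtures of lipids, possibly because it penetrates them poorly.

Likewise, the notochord, a stiff rod in a tadpole's tail, stains readily for RNA when freshly severed but faintly once healed, because reagents are shut out. Both tests can end up measuring access.

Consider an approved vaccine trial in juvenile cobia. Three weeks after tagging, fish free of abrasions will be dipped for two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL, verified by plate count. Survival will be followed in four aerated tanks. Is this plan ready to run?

Here too, delivery depends on crossing a sealed layer, which can hide a responsive interior. The bacterium corresponds to the inhibitor or stain, and healed skin to the membrane or resealed tail. Too few controls may succumb to reveal protection.

For cobia this is only a suspicion. In intact yellowtail kingfish, however, short dips give low, erratic mortality even at this concentration, probably through poor entry, and a small wound produces the dose response that titration alone does not. Run an approved pilot first, comparing intact cobia with cobia given a 1–2 mm tail cut under anesthesia, at 10⁴–10⁷ CFU/mL. Seek 60–80% mortality. Marked kingfish groups can be housed together because uninjured tankmates rarely become infected, so add sterile-bath companions to see whether cobia can be too.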